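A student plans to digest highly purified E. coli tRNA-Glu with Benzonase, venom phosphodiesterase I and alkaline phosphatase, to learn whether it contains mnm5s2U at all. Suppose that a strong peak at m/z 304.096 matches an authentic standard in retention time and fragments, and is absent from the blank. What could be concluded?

Model answer: An unusual residue meets several catalysts before it is identified. Such treatment can convert part of a target into something else, so that the expected form reads low. Here, digestion can release some mnm5s2U as an unidentified product 154 Da heavier, near m/z 458.1, and counting only the free nucleoside then understates the amount.

For that loss to mislead, however, the conclusion must depend on the size or absence of the peak. The student asks only about presence. Diverting some molecules cannot undo the identification of those that remain. The student should conclude that the tRNA contains mnm5s2U, and report the retention time, fragments and blank, with no further measurements.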